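Anyone measuring how engineered bacteria capture non-infectious virus particles would assume that particles lacking the targeted protein make a good blank. Yet these can stick nonspecifically more than complete particles do, probably through sugars, so subtracting them understates capture.

Likewise, immune cells in a collagen droplet can drift outward with equal attractant added inside and out, possibly because collagen holds some back. Subtracting that supposedly directionless control understates guided migration. Both blanks carry extra signal of their own.

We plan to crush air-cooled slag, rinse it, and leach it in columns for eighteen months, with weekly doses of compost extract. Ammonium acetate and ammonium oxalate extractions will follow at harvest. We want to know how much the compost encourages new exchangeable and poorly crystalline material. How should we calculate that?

The handiest blank, unused slag, may also give signal that the samples no longer give. Subtracting it would remove too much and make the compost look ineffective.

Freshly crushed silicate rock, even well rinsed, can yield more to both reagents than weathered rock, probably because leaching wears away reactive surfaces and fines. Subtraction can then go negative, and does not measure secondary phases. For slag this is a suspicion, so allow for it and check.

1. Run replicated columns without compost, leached equally for all eighteen months.
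2. Extract unused and leached slag identically, with reagent blanks. Higher yields from unused slag would support the suspicion.
3. Report initial and final amounts as acetate-extractable and oxalate-extractable pools.
4. Give the compost effect as treated minus leached control, a relative change in extractability.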